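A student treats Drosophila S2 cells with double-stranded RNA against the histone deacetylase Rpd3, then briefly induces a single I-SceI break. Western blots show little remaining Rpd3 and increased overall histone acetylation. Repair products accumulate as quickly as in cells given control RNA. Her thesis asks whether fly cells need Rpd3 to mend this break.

**Do the blots justify answering no?**

They do not. They describe whole cells, and a small surviving pool may still supply one break.

**What should she measure?**

She should immunoprecipitate chromatin for Rpd3 and a histone acetylation it removes, amplifying beside the cut before induction and throughout repair. She compares both treatments as percent input minus IgG, normalizing acetylation to total histone.

**Which pattern makes normal repair informative?**

Rpd3 must remain near background, with acetylation elevated throughout, while controls show clear recruitment. Late arrival with falling acetylation suggests residual activity and leaves her question open.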